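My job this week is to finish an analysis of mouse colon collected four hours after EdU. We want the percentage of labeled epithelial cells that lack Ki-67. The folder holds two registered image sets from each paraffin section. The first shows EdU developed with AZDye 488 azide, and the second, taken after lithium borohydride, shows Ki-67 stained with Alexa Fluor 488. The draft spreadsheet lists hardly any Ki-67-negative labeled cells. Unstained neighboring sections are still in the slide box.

Before trusting that spreadsheet, I need to ask whether an EdU nucleus could ever have scored negative. Probably it could not. The design assumes that clicked AZDye 488 fades like an antibody's Alexa Fluor 488, but it withstands even repeated borohydride. I would be counting EdU twice, so I am marking the existing percentage as uninterpretable.

The spare sections let me start over. Moving Ki-67 to a distant channel would be simplest. To keep our green antibody, I will work in this order:

1. I will stain and image Ki-67 before any click.
2. I will bleach for 15 minutes in 1 mg/mL lithium borohydride and reimage at the EdU settings to make sure nothing remains.
3. I will click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. The preceding bleach should not hinder this.
4. I will register on the DNA stain and keep all further markers out of green.

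I cannot simply subtract a standard amount from the old images, because the surviving fraction has never been established for them.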